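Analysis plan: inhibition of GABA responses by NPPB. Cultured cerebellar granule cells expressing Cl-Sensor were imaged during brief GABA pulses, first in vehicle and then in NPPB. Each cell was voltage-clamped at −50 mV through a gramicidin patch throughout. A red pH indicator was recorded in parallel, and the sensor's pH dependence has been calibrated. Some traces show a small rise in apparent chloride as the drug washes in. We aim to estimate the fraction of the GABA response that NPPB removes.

Apply the usual pH correction and calculate inhibition as 1 − (response in NPPB / response in vehicle), measuring each peak from its own settled baseline. Report baseline shifts separately.

When membrane potential is free to move, a blocker can depolarize a neuron and pull chloride in through unblocked routes, and a rise then calls for low-chloride and voltage controls. These compact cells were held at −50 mV in both conditions, so the drug could not have depolarized them. No experiments on that mechanism are needed, and the paired comparison will proceed as normal.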